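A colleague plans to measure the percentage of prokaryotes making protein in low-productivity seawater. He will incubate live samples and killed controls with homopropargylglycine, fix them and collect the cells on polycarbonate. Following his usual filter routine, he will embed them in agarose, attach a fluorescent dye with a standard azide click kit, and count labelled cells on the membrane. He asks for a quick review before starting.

This plan is likely to make the community look much less active than it is. With Southern Ocean prokaryotes, standard azide reveals only around half the active cells found using picolyl azide with copper protectant, so changing kits matters most. His filter handling also works against him. In aged seawater, embedding before the click doubles background, whereas moving cells onto glass cuts it to about a third.

He should click unembedded filters with the complete picolyl and protectant mixture, dry them cell-side down on slides coated with 3% gelatine, peel away the membranes and count on the glass.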